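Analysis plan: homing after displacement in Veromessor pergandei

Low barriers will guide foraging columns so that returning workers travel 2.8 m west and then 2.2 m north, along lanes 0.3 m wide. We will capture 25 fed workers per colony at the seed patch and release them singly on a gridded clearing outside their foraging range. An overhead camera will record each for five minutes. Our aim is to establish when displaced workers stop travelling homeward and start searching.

Search onset will be assigned from post-turn headings, because the first turn may be a change to the northward leg. No minimum westward distance will be required, as switches could plausibly occur at about 1.1–2.2 m.

1. We will overlay the route with capture and release points aligned. Bearing tolerances, ±arctan(half-width/length), will be ±3.1° for west and ±3.9° for north.

2. Turns greater than 60°, maintained over at least 20 cm, will define segments, each measured from its starting position.

3. Each successive segment will receive a Rayleigh test within each colony (Z = nr², for n workers with mean resultant length r). The earliest without detectable direction will provisionally count as search.

4. For directed segments, 95% confidence intervals will be compared with the bearings of both legs, the fictive bend, the fictive nest and the release point. Northward second segments will support retracing. Directions matching nothing will be reported as unexplained.

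5. A paired circular test will compare second headings with nest bearings from individual turning points, calculated as atan2(eastward offset, northward offset). Early turns separate these predictions.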